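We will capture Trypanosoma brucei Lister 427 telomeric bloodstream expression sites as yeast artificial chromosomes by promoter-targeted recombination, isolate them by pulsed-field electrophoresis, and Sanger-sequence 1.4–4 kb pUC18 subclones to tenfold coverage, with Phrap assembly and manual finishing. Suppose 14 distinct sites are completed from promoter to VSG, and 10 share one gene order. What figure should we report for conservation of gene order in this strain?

The unit of comparison is the distinct expression site, so each counts once, however many clones represent it. All 14 are finished from promoter to VSG, which means that a missing or displaced gene can be scored without mistaking a sequence gap for a difference.

The main question is whether the captured sites fairly represent the strain. Capture would inflate conservation if it favoured one gene arrangement. However, recombination targets the highly conserved promoter region and does not select for the order of the genes downstream. The strain also has only roughly 15–20 bloodstream expression sites, so 14 make up most of the repertoire. Even if there were 20 and every missing site differed, half would still share this order. Incomplete capture could shift the percentage, but the shared arrangement would remain the predominant one.

The similarity between sites is also unlikely to produce a false common order during assembly, because each artificial chromosome is isolated and sequenced separately. Tenfold Sanger coverage, subclones spanning up to 4 kb and manual finishing are adequate to place the genes. Uncertainty in the exact length of the 70 bp repeat arrays would not change their order.

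We will report that 10 of the 14 sequenced Lister 427 bloodstream expression sites, or 71%, share one gene order, and describe the other four individually as variants.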